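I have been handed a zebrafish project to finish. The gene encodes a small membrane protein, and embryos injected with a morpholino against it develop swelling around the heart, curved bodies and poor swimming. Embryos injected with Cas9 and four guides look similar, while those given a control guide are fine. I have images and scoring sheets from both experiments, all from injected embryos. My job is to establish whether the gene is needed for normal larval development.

Most people would first put the two sets of images side by side and declare the gene required, since the reagents have different off-targets. But swelling and curvature are what sick embryos look like after many insults. Separate artifacts could match, and the control guide says nothing about where my guides cut. I can't say how often this happens, so I need to test this gene.

First, I'll titrate the morpholino alongside ones against dispensable genes. I'll distrust defects that appear only at the highest dose or recur across targets.

Second, and most important, I'll make germline nulls. I'll raise founders, outcross them and sequence two independent alleles that remove essential coding sequence and shift the frame. I'll also check whether my target sits inside another gene that cutting could disturb.

Third, I'll cross carriers of the two alleles and score the same features at the same age and temperature, before genotyping. A quarter should be null. I'll collect dead and motionless larvae too, so none vanish from the counts. If nulls share the defect, I'll claim a requirement, ideally with rescue. If they look normal, I'll check offspring of null mothers, because maternal product could hide an early role.

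Fourth, if those are also normal, I'll inject each reagent into nulls and wild types, with control injections in both. Genetic compensation predicts that nulls will be protected. Defects that persist without a functional target indicate an artifact. With a and b as affected and healthy injected nulls, and c and d as the wild-type counts, the odds ratio is ad/bc. Its 95% interval is exp[ln(ad/bc) ± 1.96√(1/a + 1/b + 1/c + 1/d)]. A wide interval settles little, and each test speaks only for its reagent.

For now, I'll write that the injections caused defects and that a requirement is unconfirmed. Even normal-looking nulls could have subtler problems.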